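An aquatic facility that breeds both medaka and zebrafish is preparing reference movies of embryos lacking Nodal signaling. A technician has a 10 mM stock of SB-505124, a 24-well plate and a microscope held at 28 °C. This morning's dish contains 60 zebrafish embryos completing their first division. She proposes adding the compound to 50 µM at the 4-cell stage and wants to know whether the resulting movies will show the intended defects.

The schedule can be derived from what must happen for a defect to appear in a movie.

First, the signal must be blocked in time. Nodal induces endoderm and much of the mesoderm during blastula and early gastrula stages. SB-505124 inhibits its receptors but cannot undo earlier signaling. This sets a latest useful starting time.

Second, the embryo must remain whole until the missing tissues would have become visible. The expected yield is therefore:

Useful movies = embryos treated × fraction remaining intact × fraction of intact embryos showing defects.

An early start secures the last factor, so the only question is whether it sacrifices the middle one. In medaka it can, because exposure before the blastula stage has been reported to cause disintegration. That species is consequently given 7.5 µM at stages 10–11. The embryos in this dish are zebrafish, which tolerate cleavage-stage treatment and develop to resemble Nodal mutants. Both requirements are met at four cells, and the technician should proceed as proposed.

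The amount follows from conservation of solute: stock volume = final volume × final concentration ÷ stock concentration. For one well, 1,000 µL × 50 µM ÷ 10,000 µM gives 5 µL.

1. Select normally dividing embryos and distribute them between treatment and control wells in zebrafish embryo medium.
2. At the 4-cell stage, mix in 5 µL of stock per final millilitre.
3. Give the controls an equal volume of solvent.
4. Leave the compound in place and record at 28 °C through the following day, until control eyes and somites are clearly formed.
5. Compare the groups for cyclopia and loss of trunk somites and notochord, noting any deaths separately.

Intact treated embryos with these defects, alongside normal siblings, provide the reference movies she needs.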